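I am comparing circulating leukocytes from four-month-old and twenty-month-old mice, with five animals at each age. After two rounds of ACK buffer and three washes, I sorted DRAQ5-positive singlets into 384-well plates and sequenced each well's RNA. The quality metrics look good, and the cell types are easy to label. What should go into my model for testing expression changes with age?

Even well-washed mouse blood can yield haemoglobin transcripts in about four of every ten acceptable wells, sometimes in abundance. Red cells lack nuclei, so a DNA gate cannot exclude those accompanying a leukocyte. Their globin consumes reads, and uneven carryover could therefore imitate ageing.

Average log(counts per million + 1) over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt in each well. Inspect the histogram, since prevalence is not well established, and divide it at any valleys. Keep the affected leukocytes and fit these tiers alongside age, accounting for animal. Without valleys, fit the continuous score.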